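Reading hastily, I would have taken four fitted attractors as proof that memory pulls dots towards four places in a picture. But the analyst supplies that number, and the fit squeezes broad or adjacent regions into it. Passing responses from person to person reveals more.

The free energy reading rhymes with this. Pin the noise to sampling error alone, and a curve fitted to simulations has no allowance for its own imperfections, so it wriggles after every residual. Either way, something stipulated comes back looking like a discovery.

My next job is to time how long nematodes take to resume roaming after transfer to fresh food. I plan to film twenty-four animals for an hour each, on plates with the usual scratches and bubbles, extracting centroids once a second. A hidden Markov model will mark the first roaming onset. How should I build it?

What would I be stipulating? The frequency of wild observations, through the emission distribution. If I allow too few, they must be explained by something else. Gaussian tails would be my pinned noise, and brief roaming episodes my wriggles. One centroid jump beside a bubble could count as the first onset, making recovery look early. A log-like transform won't save me.

Unlike the curve fitters, I need a different noise shape, since estimating its width isn't enough. I'll use Student's t emissions with five degrees of freedom, pool the covariance, and fix switching at Δt/τ, beginning with τ = 86,400 s and checking how onsets move as τ varies. My inputs will be asinh-transformed speed and acceleration, which correlate during dwelling. I'll omit turning angle, unreliable in slow worms, and flag a reversal whenever successive velocities have a negative dot product.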